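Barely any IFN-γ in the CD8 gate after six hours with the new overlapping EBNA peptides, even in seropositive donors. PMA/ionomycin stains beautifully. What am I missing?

My best bet is that the pool contains little for these donors' CD8 cells to see, especially if it's EBNA1, which mostly draws CD4 responses. PMA/ionomycin bypasses antigen presentation, so it doesn't test your peptide stimulation.

Run two or three donors with DMSO, your pool, and a CEF pool or HLA-matched short EBV peptides, and inspect the CD4 gate too. If the short peptides work, focus on the first three causes.

1. The antigen may be a poor CD8 target. A CD4 response to your pool fits this, but doesn't rule out the next two. Try EBNA3A, 3B and 3C, or the lytic antigens BZLF1 and BMLF1.

2. Long peptides may be presented inefficiently. Give 15-mers two hours before adding brefeldin A, then another 6 to 12 hours. For 20-mers, consider shorter peptides.

3. The new pool may be too dilute or poorly dissolved. Use 1 to 2 µg/ml of each peptide, rather than total peptide, keeping DMSO below 0.5%. With peptides around 18 residues, CD8 cells can need more than CD4 cells do. The best dose depends on the assay, so also try 3 to 5 µg/ml with matched DMSO.

4. The cells may respond poorly after thawing, particularly if CEF also fails. Rest them overnight and add anti-CD28 and anti-CD49d at 1 µg/ml each.

5. You may be missing rare responders. Collect at least 100,000 CD8 events and include CD3-dim and CD8-dim cells, since activation lowers both markers.

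If the controls work and the pool stays borderline, switch to overnight IFN-γ ELISPOT on CD4-depleted PBMCs, which can detect lower frequencies.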